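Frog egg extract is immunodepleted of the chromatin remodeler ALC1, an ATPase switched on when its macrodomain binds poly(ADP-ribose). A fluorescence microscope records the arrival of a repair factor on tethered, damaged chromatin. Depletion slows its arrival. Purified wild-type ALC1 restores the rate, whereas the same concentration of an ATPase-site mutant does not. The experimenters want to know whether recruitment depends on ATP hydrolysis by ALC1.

Let C mean intact catalysis and B mean intact shape and binding, each scored 1 or 0. If hydrolysis is needed, rescue equals C × B. Otherwise, it equals B. The mutant has C = 0 but unknown B, whatever its concentration, so failure fits both models. Only C = 0 with B = 1 separates them.

Therefore, remove activity by independent routes, including one substituted poly(ADP-ribose) contact in the macrodomain. Add equal amounts, then measure hydrolysis and recruitment. One verified inactive rescuer argues that hydrolysis is dispensable. Repeated failures only suggest a requirement, since each could have B = 0.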